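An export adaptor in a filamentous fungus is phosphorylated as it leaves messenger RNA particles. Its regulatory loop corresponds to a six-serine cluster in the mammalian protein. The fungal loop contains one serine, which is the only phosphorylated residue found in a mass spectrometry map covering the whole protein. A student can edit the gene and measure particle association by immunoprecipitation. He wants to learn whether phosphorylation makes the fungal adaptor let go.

**1. Most people would first replace every serine in the loop with alanine. Is that suitable?**

Yes. He should make that mutant and compare its bound fraction with the wild type's at equal expression.

**2. When would partial mutants be needed from the outset?**

They are needed when extra substitutions across a cluster might weaken attachment, permitting unphosphorylated release and hiding the retention that a subset would cause.

**3. Why does that not apply?**

The fungal loop has one serine, so there are neither extra substitutions nor subsets. He can proceed as usual.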